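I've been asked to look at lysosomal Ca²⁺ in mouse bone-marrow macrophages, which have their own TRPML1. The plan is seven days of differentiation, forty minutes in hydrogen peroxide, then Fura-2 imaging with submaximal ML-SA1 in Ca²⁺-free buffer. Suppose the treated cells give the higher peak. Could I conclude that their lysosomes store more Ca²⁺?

My readout passes through a gate that the treatment may itself loosen. A burst reflects both the supply and the ease of escape, so it can grow even as the supply dwindles. Peroxide could be loosening TRPML1, in which case I might claim filling where there had been drainage.

In TRPML1-overexpressing cells, sustained oxidant activation after CCCP shrinks the GPN response while enlarging the ML-SA1 peak, probably because sensitization outweighs partial depletion. For peroxide in macrophages that is only a suspicion, but it is enough to block the conclusion.

I'll give GPN, which releases Ca²⁺ independently of TRPML1, to separate sister coverslips with 1 mM EGTA, and calculate baseline-subtracted treated-to-vehicle ratios for both probes. A fuller store should raise the GPN ratio too. If it falls while the ML-SA1 ratio rises, I'll suspect a tonically active channel and test that by endolysosomal patch clamp.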